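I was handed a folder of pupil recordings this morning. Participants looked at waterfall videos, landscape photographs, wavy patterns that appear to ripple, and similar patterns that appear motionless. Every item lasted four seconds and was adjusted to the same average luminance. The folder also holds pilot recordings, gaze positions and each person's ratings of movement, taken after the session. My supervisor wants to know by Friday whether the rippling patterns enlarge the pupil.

A hasty answer could report simple dilation when the pupil actually shrank and then recovered. That could happen if I cut the first second or two as light reflex. With luminance matched, categories can part company at around 350-500 ms, so I would be deleting some of the response I was asked about.

My main decision is therefore the window. I will subtract the prestimulus diameter from each trial and take the mean over all four seconds, identically for every category. The short stretch that all categories share will dilute differences only slightly. If I want to trim it, I will find where the pilot traces stop overlapping, probably near 350 ms.

A dip and a rebound can average to nothing, so I also need direction. I will fit diameter = a + b × time from about 400 to 650 ms and compare b across categories within each person. Negative b means constriction.

Four seconds is long enough to wash out a transient. Before looking at the main data, I will commit to additional means for 0-2 and 2-4 seconds. I will plot everything and state whether losing the first second alters the answer. At any plateau I will check raw diameter, because a pupil near 8 mm can hardly grow.

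What would explain a dip? I need to confirm that each motionless partner resembles its rippling pattern in luminance, colour and shapes, and ideally in contrast and spatial frequency. The ratings let me compare people who saw ripples with people who did not in the very same image, provided their gaze was equally stable. That comparison may leave few trials.

The evidence behind these timings and a perceptual cause is thin. Early overlap does not show that the reflex has finished, and it may dominate for longer if our images were brighter than the preceding screen. I will check that, and write "stimulus-specific" unless the controls justify "perceptual".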